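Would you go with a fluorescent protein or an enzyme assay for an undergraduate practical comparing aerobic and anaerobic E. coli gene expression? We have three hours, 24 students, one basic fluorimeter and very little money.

I'd use a beta-galactosidase assay with ONPG. It's cheap, students can see the yellow develop, and the enzyme forms without oxygen. GFP needs oxygen to mature, which confounds your comparison, while flavin-based fluorescent proteins may be too dim for a basic instrument. You will need a colorimeter or spectrophotometer that reads near 420 and 600 nm.

Ask a nearby lab for a narG-lacZ fusion in a lac deletion host, which is strongly induced by anaerobiosis plus nitrate. An sdhC-lacZ strain makes a good partner because it responds the opposite way. Grow cultures beforehand at 37 °C in LB with and without 20 mM nitrate, using full, capped tubes for anaerobic growth and shallow, vigorously shaken flasks for aerobic growth. Harvest the aerobic cultures onto ice at about OD 0.3, since dense cultures become oxygen limited and spoil the contrast.

Have 12 pairs each assay the four conditions and a blank. They record OD600, mix 0.1 mL culture with 0.9 mL Z buffer, and permeabilise with a drop of 0.1% SDS and two of chloroform in a hood. Start with 0.2 mL of 4 mg/mL ONPG, then stop at pale yellow with 0.5 mL of 1 M sodium carbonate, noting the time. Spin and read A420. Miller units are 1000 × A420 divided by (minutes × mL of culture × OD600). Without a hood, use a detergent lysis reagent and omit the mercaptoethanol.

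Allow 30 minutes for briefing, 75 for assays, 30 for readings and 45 for analysis and cleanup. Rehearse once to find dilutions that turn yellow in 10 to 20 minutes.

If the fluorimeter is your only instrument, use the substrate MUG, provided it can excite near 365 nm and read near 450 nm. Stopped reactions can wait in the queue. I'd choose GFP only if you already own the strains, aerating all samples for about an hour with chloramphenicol so existing protein matures without new synthesis.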